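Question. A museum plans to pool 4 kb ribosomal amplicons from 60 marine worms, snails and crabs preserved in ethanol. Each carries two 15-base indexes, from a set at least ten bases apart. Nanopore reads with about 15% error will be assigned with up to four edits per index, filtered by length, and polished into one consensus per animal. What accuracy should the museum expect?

Model answer. Noisy observations are being sorted by a generous rule and then combined as though each group had one source. A generous rule admits more true members, but also more strangers. Combining observations suppresses random errors, whereas strangers differ consistently and can shift the result.

Here snail reads could enter a worm's bin, giving a well-covered sequence with false differences. Tag spacing cannot exclude this, because reads can carry more than four errors in a tag, and indels bring tags closer. With similarly noisy plant amplicons, allowing four edits instead of two can raise mean consensus error from about 0.2% to 2%, probably through mixing. For these animals, a similar penalty is a suspicion to test.

The museum should not rely on dual indexes and consensus calling to make loose matching safe. It should require both indexes at two edits and sequence enough to retain 100 or more reads per animal, with 30 as the minimum. To check, it should leave some index combinations unused, stay below the tolerance at which their share of reads jumps, and compare subsampled consensuses with independent references to see where accuracy levels off.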